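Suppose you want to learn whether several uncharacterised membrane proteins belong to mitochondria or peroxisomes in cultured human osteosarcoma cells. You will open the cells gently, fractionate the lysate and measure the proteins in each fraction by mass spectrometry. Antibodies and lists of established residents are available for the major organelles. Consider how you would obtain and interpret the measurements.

Location profiles arise because organelles distribute differently among fractions, carrying their resident proteins with them.

**1. Which fractionation should you try first, and why?**

Use finely stepped differential centrifugation. Clear at 200 × g, collect nine pellets at rising force to 120,000 × g, and retain the supernatant. In these cells it separates the pair better than an 8–18% iodixanol gradient, even though that gradient still distinguishes them and gives the better overall map.

**2. Does a peroxisome-like profile prove that a protein is peroxisomal?**

It does not. The endoplasmic reticulum (ER) has a nearby profile, and in another human line endosomal proteins sediment along with peroxisomes. You need to see where those compartments run.

**3. What should decide whether you proceed?**

Your own pilot should, since outcomes differ among labs. Mouse liver, for example, separates well by pelleting followed by denser iodixanol. Blot each fraction for mitochondrial, peroxisomal, ER, lysosomal and endosomal markers. Go ahead if the first two separate reproducibly from each other and the rest. Otherwise, test the denser approach or report a merged class.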